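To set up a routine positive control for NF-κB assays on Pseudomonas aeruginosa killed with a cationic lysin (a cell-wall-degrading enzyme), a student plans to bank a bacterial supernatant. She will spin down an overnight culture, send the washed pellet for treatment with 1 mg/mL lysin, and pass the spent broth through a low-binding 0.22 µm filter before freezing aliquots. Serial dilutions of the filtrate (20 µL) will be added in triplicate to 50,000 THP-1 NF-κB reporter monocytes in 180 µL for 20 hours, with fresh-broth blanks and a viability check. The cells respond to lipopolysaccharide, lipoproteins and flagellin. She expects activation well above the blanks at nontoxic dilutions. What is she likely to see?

A cationic lysin could bind lipopolysaccharide and blunt its activity, particularly at 1 mg/mL. Here, however, only the washed pellet receives the enzyme. The spent broth has already been separated, so the lysin cannot affect it.

The next question is whether enough stimulus remains once the bacteria are removed. An overnight Pseudomonas culture sheds lipopolysaccharide, flagellin and outer membrane vesicles carrying lipoproteins. The soluble material and most vesicles will pass through a low-binding 0.22 µm filter. Shed lipopolysaccharide plausibly reaches micrograms per milliliter, while responsive cells detect nanograms per milliliter, leaving a wide margin after the tenfold dilution into the well. Pseudomonas lipid A can be a relatively weak agonist, and secreted proteases can degrade flagellin, but neither would eliminate all three routes to activation. These ligands also tolerate freezing, and aliquoting avoids repeated thaws.

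The filtrate may also contain pyocyanin, rhamnolipids, exotoxin A and quorum-sensing molecules, which could kill the monocytes or dampen the reporter over 20 hours. The viability check will reveal killing. Suppression without killing could lower the response at the top of the series, but the small molecules responsible generally need micromolar concentrations and should be diluted out well before the agonists are. Broth ingredients can stimulate these cells too, and the fresh-broth blanks measure that contribution.

Finally, spent broth will differ in composition from lysin-killed bacteria. That does not matter for a routine positive control, which need only show that the reporter cells respond to bacterial products on the day of the assay.

She is likely to see activation well above the blanks at nontoxic dilutions, fading with further dilution and possibly dipping at the highest concentrations. She should bank the filtrate as planned.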